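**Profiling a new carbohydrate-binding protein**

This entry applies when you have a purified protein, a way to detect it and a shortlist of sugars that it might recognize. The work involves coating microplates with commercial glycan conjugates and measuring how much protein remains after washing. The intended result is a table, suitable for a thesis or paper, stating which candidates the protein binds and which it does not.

1. **Test every candidate on both polyacrylamide and human serum albumin.** Either form alone could conceal a ligand. Evidence on how frequently this happens is sparse.
2. **Log structures, spacers and loading, and favour extended chains.** Products with the same epitope name can behave differently.
3. **Coat in parallel at around 10 µg/ml, verify and titrate your protein.** Verification shows presence but cannot guarantee access.
4. **Subtract each sugar-free carrier and compare within carriers.** Their backgrounds and densities differ.
5. **Use 4°C alongside your normal temperature.** Warmth can hide weak binding.
6. **Include typed saliva or transfected cells with controls.** Natural display may reveal something you missed, although mixtures cannot prove an assignment.
7. **Inhibit hits with soluble conjugate, starting at about 400 µg/ml.** Specific binding should fall, while a non-binding conjugate should leave it intact.
8. **Tabulate carriers and temperatures separately.** Averaging obscures presentation-dependent binding, and one confirmed positive counts. Enter "no detectable binding" only when all four combinations fail with functioning controls. Enter "unresolved" for negatives from one carrier or those that natural material contradicts.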